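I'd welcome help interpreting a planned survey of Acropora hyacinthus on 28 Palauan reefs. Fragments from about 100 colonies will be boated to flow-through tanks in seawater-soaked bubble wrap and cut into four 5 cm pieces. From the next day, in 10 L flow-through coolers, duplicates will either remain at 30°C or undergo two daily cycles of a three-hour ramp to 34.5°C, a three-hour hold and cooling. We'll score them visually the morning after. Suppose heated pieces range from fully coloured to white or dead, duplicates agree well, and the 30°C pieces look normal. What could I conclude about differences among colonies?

Collection, transport and cutting only a day before heating could stress the fragments. However, all colonies receive the same handling, and their 30°C pieces look normal, so handling injury is a poor explanation for outcomes ranging from full colour to death. Agreement between duplicates shows that the response belongs to the sampled colony, particularly if the duplicates sit in separate coolers. Visual scoring is coarse, but easily resolves a spread this wide.

Each colony brings its own genotype, symbionts and thermal history from its reef, and the assay measures their combined effect. Separating inherited tolerance from acclimatization would take common-garden work and symbiont typing. With only three or four colonies per reef, you will also rank colonies more confidently than reefs.

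You could conclude that these colonies differ substantially and repeatably in their resistance to acute heat stress at the time of collection, and use the scores to identify resistant and sensitive colonies for further study.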